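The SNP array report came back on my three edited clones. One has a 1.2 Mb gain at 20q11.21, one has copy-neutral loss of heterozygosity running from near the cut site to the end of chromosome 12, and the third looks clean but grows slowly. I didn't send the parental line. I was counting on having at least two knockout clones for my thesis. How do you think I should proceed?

I'd keep the third clone, send the parental line for the same array, and start deriving more clones now. At present you have one potentially sound knockout.

The 20q11.21 gain is a common culture adaptation that improves survival and alters differentiation. If the parent carries it, that clone is usable as supporting evidence against a matched control, though I'd re-edit from a clean stock. It could also explain the third clone, which may simply be growing normally beside adapted cells.

Set the chromosome 12 clone aside. The cut probably caused the loss of heterozygosity, and any phenotype could come from the other variants now homozygous along that arm.

For the third, confirm protein loss and check both alleles by long-range PCR and sequencing, since arrays miss smaller deletions. Slow growth could be a real phenotype, so see whether restoring the gene corrects it.

The quickest source of replacements is any frozen edited pool or unscreened sister clones. Otherwise, allow two to three months to re-edit early-passage cells with Cas9 RNP, ideally using a second guide. Pick 24 to 48 colonies, keep two unedited controls, and prescreen by BCL2L1 copy number qPCR and heterozygous SNPs distal to the cut before paying for arrays.

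If time is short, one validated clone with a rescue, or independent CRISPRi confirmation, is defensible in a thesis.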